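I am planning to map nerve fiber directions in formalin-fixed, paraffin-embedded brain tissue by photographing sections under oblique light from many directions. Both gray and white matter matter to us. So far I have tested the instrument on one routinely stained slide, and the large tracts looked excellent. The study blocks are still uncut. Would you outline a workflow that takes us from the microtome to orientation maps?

Your test establishes white matter sensitivity only. For gray matter, do the scattered light scan before the paraffin comes off. Routine processing starts with xylene, after which tracts remain readable but gray matter orientations are lost in noise. Staining recovers a portion, whichever stain you choose.

1. Mount roughly 5 µm sections on clean glass and dry them without melting the wax. Use no solvents, stains or solvent-based mountants.
2. Choose a fresh exposure on the waxed tissue, since your test setting may saturate, and keep it fixed.
3. Record a full rotation in 10–15° increments, illuminating at about 45°.
4. Divide every frame by a blurred, normalized diffuser image from the matching angle.
5. For each pixel, pair peaks about 180° apart and calculate the orientation as (φ₁ + φ₂)/2, modulo 180°.

Wax probably helps by increasing refractive index contrast, although the evidence is limited. Look for distinct peak pairs and consistent gray matter patterns in neighboring sections. Once satisfied, you can stain and rescan those same slides for anatomy.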